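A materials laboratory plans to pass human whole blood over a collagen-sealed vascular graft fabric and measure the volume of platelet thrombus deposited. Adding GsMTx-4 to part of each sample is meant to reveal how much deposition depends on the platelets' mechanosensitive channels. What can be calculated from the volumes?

Untreated volume V reflects every active pathway. On plain collagen, these include the ATP-gated channel P2X1, whose calcium responses GsMTx-4 lowers by about 40% in washed platelets. Volume G, with 2.5 µM peptide, may therefore reflect two losses, so 1 − G/V measures total effect and could exaggerate the mechanosensitive part. To cancel P2X1, block it on both sides: measure N with 1 µM NF449 and B with both drugs. Then 1 − B/N estimates action beyond P2X1. This is untried on graft fabric, so run all four donor-matched arms and report both fractions.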